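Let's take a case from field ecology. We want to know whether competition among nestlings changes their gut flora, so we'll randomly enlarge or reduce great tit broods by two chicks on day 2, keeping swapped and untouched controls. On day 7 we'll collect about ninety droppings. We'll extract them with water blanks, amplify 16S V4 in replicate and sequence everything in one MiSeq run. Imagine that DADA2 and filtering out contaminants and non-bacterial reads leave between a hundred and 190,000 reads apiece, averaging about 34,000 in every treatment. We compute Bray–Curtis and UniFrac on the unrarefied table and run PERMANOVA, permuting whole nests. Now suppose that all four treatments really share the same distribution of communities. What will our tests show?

What do these distances respond to besides biology? Bray–Curtis on raw counts responds to library size, so identical communities read 100 and 190,000 times look almost completely different. Unweighted UniFrac responds too, because shallow libraries miss rare lineages. I'd therefore expect depth to shape the ordinations, perhaps strongly.

Could that create a treatment effect? Depth would have to be distributed differently among treatments. Here allocation is random, everything shares one run and mean depths match. Equal means don't guarantee equal spreads, but I see no reason for a systematic difference. Depth noise then enters the observed and permuted statistics alike.

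I also wonder about nestmates resembling each other through shared parents and food. Shuffling individual chicks would inflate significance, but permuting whole nests preserves that dependence.

So I expect nonsignificant PERMANOVAs with overlapping treatment groups. Across repeated experiments, p-values would be roughly uniform, and each test would fall below 0.05 about 5% of the time. Treatment R² should sit at its chance level, roughly 3/89 or 3%, and somewhat higher if nestmates are alike. Dropping the shallowest libraries and normalising depth would improve power to detect a real effect, but leaving the table unrarefied won't manufacture one here.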